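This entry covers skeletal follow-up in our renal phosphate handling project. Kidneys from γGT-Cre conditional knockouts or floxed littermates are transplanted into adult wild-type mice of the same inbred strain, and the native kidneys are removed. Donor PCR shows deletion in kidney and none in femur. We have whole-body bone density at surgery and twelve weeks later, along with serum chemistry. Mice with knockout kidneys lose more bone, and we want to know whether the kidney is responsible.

The scanned skeletons belong to wild-type recipients. γGT-Cre can confound whole-body density by deleting in an animal's own spine, but these spines carry neither Cre nor a floxed allele. Use the standard analysis.

1. Compare final density by donor genotype, adjusting for baseline, because starting values vary.
2. Review surgical records and graft health, because transplant injury can also affect bone.
3. If surgery was comparable, attribute the difference to the grafted kidney, since it carries the deletion. Use serum minerals and hormones to explore the mechanism.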